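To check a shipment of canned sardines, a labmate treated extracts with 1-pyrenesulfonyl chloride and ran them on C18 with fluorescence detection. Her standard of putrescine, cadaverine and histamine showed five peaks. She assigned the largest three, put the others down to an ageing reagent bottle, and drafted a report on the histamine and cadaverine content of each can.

Both discarded peaks may be histamine. Once fully labelled, it can give three widely separated excimer peaks sharing one doubly labelled mass, while each linear diamine gives one. Counting just one loses signal and risks bias. Evidence is sparse, so she should run histamine alone against a reagent blank and identify, across the whole gradient, every excimer peak that grows with concentration. She should resolve the one just after cadaverine to at least 1.5, lest it inflate cadaverine, then sum all confirmed histamine areas in standards and sardines.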